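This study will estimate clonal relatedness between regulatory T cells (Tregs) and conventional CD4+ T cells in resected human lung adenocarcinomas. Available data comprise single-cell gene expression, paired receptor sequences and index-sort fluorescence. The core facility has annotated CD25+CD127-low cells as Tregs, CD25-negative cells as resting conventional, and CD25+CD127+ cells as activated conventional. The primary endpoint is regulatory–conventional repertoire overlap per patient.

The "activated conventional" label rests on CD127 retention, a convention from blood. In breast tumors, such cells can be Treg-like and share Treg clones, inflating apparent overlap between lineages. Whether lung tumors behave similarly requires verification.

We will therefore keep all three populations separate and compare FOXP3, CCR8, LAYN and CTLA4 against the conventional markers CD40LG, TCF7 and ANXA1 within each tumor. The primary endpoint will compare Tregs with CD25-negative cells. Both overlaps involving CD25+CD127+ cells will be reported alongside it, with pooling reserved for sensitivity analysis.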